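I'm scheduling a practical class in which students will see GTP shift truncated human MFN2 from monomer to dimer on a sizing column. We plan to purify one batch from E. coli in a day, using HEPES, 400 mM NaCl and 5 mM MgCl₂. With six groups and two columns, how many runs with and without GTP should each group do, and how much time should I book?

Before booking anything, notice that your demonstration relies on a trigger that the source cells make for themselves. If it stays with the sample, the "before" condition is really an "after". Neurophysiologists meet this in snail ganglia, where added nitric oxide does little, probably because the tissue's own output has already saturated the response.

Your internal supply is bacterial nucleotide. Students would get two similar traces and decide that GTP has little to do with assembly. Extra runs would only make them more confident of it.

MFN2 purified in your buffer keeps that nucleotide and is mostly dimeric from the outset, so spend the time on preparation. On the first day, lyse and run Ni-NTA in 1 M NaCl, then dialyse overnight in 800 mM NaCl, all cold and without magnesium. On the second, gel-filter into buffer with 150 mM KCl and 5 mM MgCl₂. Allow a third to confirm monomer, check a denatured sample for nucleotide by HPLC, and rehearse. If the shift is clear, one pair of runs per group should do. Book six runs per column, after a two-hour room-temperature incubation of 50 µM protein with or without 500 µM GTP.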